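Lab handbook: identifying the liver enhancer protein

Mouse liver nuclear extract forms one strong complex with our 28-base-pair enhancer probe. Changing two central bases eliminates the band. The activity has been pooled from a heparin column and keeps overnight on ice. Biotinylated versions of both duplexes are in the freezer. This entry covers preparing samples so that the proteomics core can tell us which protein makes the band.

Bind each half of the pool twice, using the two bead types in opposite orders. One side-by-side pull-down can bury the factor among sticky proteins while leaking some into the control.

1. Adjust the pool to gel-shift salt and add titrated poly(dI-dC) to limit nonspecific binding.
2. Prepare two portions of each bead type, matching DNA loading so backgrounds are comparable.
3. Incubate half the pool with mutant beads and half with wild-type beads for an hour in the cold. This preclears both and depletes the control of factor.
4. Assay both supernatants, because only the mutant-bead supernatant should remain strongly active. If both do, repeat with fresh beads. If mutant beads remove much activity, this design is unsuitable.
5. **Incubate the mutant-bead supernatant with fresh wild-type beads, and the wild-type-bead supernatant with fresh mutant beads.** These give sample and control, respectively.
6. Wash identically, elute with salt steps, and submit the active fraction with its matching control.
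7. Rank wild-type-enriched proteins by spectra and distinct peptides, since background persists. Test leaders singly and together, since subunits may need partners.

Evidence for this design is limited, so never skip step 4.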